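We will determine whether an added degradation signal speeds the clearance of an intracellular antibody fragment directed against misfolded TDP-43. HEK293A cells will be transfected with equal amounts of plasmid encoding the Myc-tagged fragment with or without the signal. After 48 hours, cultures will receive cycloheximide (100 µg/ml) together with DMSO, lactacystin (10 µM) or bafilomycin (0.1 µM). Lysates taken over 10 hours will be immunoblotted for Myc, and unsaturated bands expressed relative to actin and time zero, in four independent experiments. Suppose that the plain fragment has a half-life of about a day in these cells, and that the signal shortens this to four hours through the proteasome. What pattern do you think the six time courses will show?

A cycloheximide chase works best on a soluble protein that decays before the cells deteriorate, measured against a stable reference. I think a four-hour fragment and long-lived actin fit that well.

Could toxicity imitate degradation? HEK293A cells generally tolerate these doses for ten hours, and actin corrects for modest cell loss. To mimic this decay, death would have to remove most cells carrying the signal-bearing fragment while sparing those with the plain one, which I find implausible.

I also wonder about solubility, since antibody fragments can fold poorly in the cytosol. Some might enter the pellet under lactacystin and blunt the rescue, but with synthesis stopped, little extra protein accumulates to drive that.

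I therefore expect two steep curves and four shallow ones. With DMSO, the signal-bearing fragment should fall to 50% at four hours and about 18% at ten, and with bafilomycin it should do much the same. Lactacystin should largely stabilise it, leaving roughly 65–85%. The plain fragment should retain about 75% at ten hours with DMSO, and the same or slightly more with either inhibitor, differences probably too small for the blots to resolve.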